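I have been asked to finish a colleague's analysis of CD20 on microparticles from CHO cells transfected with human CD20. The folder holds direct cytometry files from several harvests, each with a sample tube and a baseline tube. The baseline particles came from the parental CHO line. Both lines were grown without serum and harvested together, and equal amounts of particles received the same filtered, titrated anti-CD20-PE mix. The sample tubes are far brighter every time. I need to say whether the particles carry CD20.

Most people would start by subtracting the baseline from the sample and checking that the difference holds across harvests. Is there any reason for me to do otherwise?

There would be if the baseline were an isotype, unstained particles or antibody in buffer. An antibody can cling to microparticles that have none of its antigen, and those tubes cannot tell me how much it clings. A shift above them might mean nothing.

Here, though, the baseline particles come from parental hamster cells, which have no human CD20. They were handled alongside the sample and received the very same antibody mix. Whatever this reagent does on CHO particles without its target is already included in the number I am subtracting.

So I will do the ordinary analysis. I will apply matching gates, subtract baseline fluorescence from sample fluorescence for each harvest, and compare the differences with the spread among the baselines. Provided they consistently exceed it, I will report that CD20 was detected on the particles. I see no need to request more tubes.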